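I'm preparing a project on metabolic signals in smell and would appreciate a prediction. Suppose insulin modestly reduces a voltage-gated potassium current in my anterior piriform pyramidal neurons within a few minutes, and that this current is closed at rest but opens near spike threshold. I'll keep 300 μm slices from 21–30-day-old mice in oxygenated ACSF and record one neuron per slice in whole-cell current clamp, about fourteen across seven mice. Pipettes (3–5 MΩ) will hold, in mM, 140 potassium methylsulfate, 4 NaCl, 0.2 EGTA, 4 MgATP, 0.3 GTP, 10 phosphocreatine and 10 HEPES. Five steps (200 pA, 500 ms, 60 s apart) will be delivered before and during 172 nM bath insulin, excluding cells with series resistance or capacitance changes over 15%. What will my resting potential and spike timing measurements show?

Resting potential should stay essentially unchanged, while the first spike arrives somewhat earlier and interspike intervals probably shorten, giving a modest increase in spikes per step.

A channel that is closed at rest contributes nothing to resting voltage, so reducing its current will not depolarise the resting cell. As your 200 pA step brings the membrane towards threshold, however, the channel opens and opposes further depolarisation. With less of this outward current in insulin, the neuron reaches threshold sooner, both initially and between spikes. The latency change should be clearest in cells that approach threshold slowly, and should develop over the first few minutes after insulin reaches the slice.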